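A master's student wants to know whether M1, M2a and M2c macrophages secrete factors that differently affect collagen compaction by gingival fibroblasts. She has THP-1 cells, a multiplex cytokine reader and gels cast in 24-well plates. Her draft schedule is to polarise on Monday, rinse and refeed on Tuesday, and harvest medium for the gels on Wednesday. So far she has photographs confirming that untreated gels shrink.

**1. What could Wednesday's harvest miss, and would Tuesday's be better?**

M1 cells release much of their TNF-α, IL-1β and IL-18 in the first day. Tuesday's rinse discards these, while factors such as IL-8, MCP-1 and TGF-β keep appearing. Wednesday's media may therefore act alike even though the subsets differ. Tuesday's medium retains the burst, but also contains the polarising agents, and LPS/IFN-γ changes compaction by itself. Neither harvest alone answers her question.

**2. What should she do at the bench?**

She should save the 0–24 hour medium, centrifuge it and store it at −80°C, then refeed without agents and collect again at 48 hours. In both harvests from at least three independent batches, she measures the six factors above, IL-12 and the polarising cytokines, and perhaps IL-6. If the distinguishing cytokines persist, her original schedule may do.

Otherwise, she makes one cocktail per subset by adding recombinant factors to fresh medium at the mean early concentrations, leaving out the agents. She also incubates each subset's agents in cell-free medium for 24 hours to mimic their decay.

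Polymerised gels then receive plain medium, early medium, agents alone, cocktail alone, or cocktail plus agents. Serum must match within comparisons. She tests cocktails at 2.5% and 10%, favouring the lower level because serum promotes compaction and can hide effects. She photographs at 24, 48 and 72 hours and calculates percentage compaction as 100 × (1 − area/initial area).

**3. When can she trust the comparison?**

Cocktail plus agents must approximate early medium. If it does not, she should look for missing factors or wrong active doses. If it does, comparing cocktails alone estimates the paracrine effect, while early medium versus agents alone shows whether carryover could explain the activity. Her conclusions cover only the included factors. Evidence for this approach is limited to THP-1 cells with dermal fibroblasts, so her own checks matter.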